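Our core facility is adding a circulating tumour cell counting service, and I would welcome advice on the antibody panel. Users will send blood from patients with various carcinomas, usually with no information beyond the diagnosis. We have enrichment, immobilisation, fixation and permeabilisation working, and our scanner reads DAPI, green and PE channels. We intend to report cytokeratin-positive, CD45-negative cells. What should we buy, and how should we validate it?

Design for the tumours with the least cytokeratin. A ready-labelled pan-cytokeratin cocktail handles strong expressers well, yet can leave some nine-tenths of weak ones undetected. Its breadth cannot compensate for a faint signal, so use a secondary antibody to multiply the fluorescence.

Buy the panel as a matched set: unlabelled mouse IgG1 cytokeratin clones CK3-6H5, AE1 and AE3, Alexa Fluor 488 anti-mouse IgG1, and the IgG2a CD45-PE clone 5B1. Avoid general anti-mouse secondaries and IgG1 CD45 clones, since either sends leukocyte signal into your green channel.

Dilute everything in PBS containing 1% BSA, 0.05% Tween 20 and Fc block. The first room-temperature incubation lasts 30 minutes, with primaries starting at 5 µg/mL. The second lasts 20 minutes, with 10 µg/mL secondary, about 1:11 CD45-PE and 0.5 µg/mL DAPI. Finish each with three washes.

Base scanner settings on your lowest-expressing line, unspiked donor cells and a primary-omission control. Validate with replicate spikes near 10, 100 and 1,000 cells per line, reporting linearity and 100 × detected / spiked. Tell users that recovery is incomplete and less well established for patient material.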